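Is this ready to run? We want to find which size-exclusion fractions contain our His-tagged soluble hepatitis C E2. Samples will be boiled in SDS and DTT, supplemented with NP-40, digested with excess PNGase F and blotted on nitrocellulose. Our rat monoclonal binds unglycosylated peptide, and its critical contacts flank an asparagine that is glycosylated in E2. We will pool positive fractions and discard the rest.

Most people would ask about incomplete digestion, but denatured protein, NP-40 and excess enzyme should take care of that. I am more concerned that you process the target at the spot your only detector inspects.

A reagent that recognises one local structure cannot distinguish a change in that structure from loss of the whole material. Botanists meet this with phloroglucinol, which stains mainly one residue of the wall polymer lignin. Anthers can barely stain yet keep their lignin fluorescence, probably because the composition has changed.

In your samples, PNGase F will leave aspartate where the glycosylated asparagine stood, placing a new negative charge between the antibody's contacts. If binding suffers, fractions rich in E2 will look empty and go down the sink.

So add one test before you start. An epitope spanning a glycosylation site can become undetectable after PNGase F, probably because of that substitution. Binding to bare peptide is no guarantee, and neither is the asparagine's absence from the contact list. This is known for just one E2 antibody, so yours may cope.

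Split some column input into untreated, PNGase F and EndoH portions, and probe duplicate blots with the monoclonal and anti-His. EndoH leaves the asparagine with one sugar attached, and its product may remain detectable. If both PNGase F lanes are blank, check transfer and recovery. If only the monoclonal fails, screen the fractions undigested or by their tag, and keep them all until you have.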